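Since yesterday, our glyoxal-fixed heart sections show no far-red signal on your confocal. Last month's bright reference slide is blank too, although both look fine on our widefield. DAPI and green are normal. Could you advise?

The fault is almost certainly in the confocal's far-red channel. Your reference slide fails too and both slides look fine on widefield, so there is no need to restain or change the fixation.

The likeliest cause is that the 633 or 640 nm laser is off or failed to start. Check that it is enabled in the software and any key switch is on, then allow ten minutes to warm up. If it reports an error, restart the system in the normal order.

Next is a changed setting. Open last month's reference image and reuse its acquisition settings. For Alexa Fluor 647 or similar, you want detection at about 650 to 720 nm, a main dichroic that matches the laser, and a pinhole of 1 Airy unit. Check that the laser and detector are active in the same sequential track.

The third possibility is a detector that has shut down after an overload, or a stuck filter. Resetting the detector or restarting often clears this.

The quickest way to separate these is to focus on the reference slide using green, then scan with only the red laser while recording the transmitted light detector. If there is no image, although the same test works at 488 nm, red light is not reaching the sample. If there is an image, the laser works and the problem is in detection, so try sending far-red to another detector. Avoid turning the laser up to full power, since you could bleach the slide without seeing anything.

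If the signal is still missing, send us the test result, any error message, and one good and one blank raw file so we can compare settings and arrange service if needed. Meanwhile, keep the slides dark at 4 °C and use the widefield or another confocal for urgent work. After any repair, reimage the reference before comparing intensities with earlier data, as laser output may have changed.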